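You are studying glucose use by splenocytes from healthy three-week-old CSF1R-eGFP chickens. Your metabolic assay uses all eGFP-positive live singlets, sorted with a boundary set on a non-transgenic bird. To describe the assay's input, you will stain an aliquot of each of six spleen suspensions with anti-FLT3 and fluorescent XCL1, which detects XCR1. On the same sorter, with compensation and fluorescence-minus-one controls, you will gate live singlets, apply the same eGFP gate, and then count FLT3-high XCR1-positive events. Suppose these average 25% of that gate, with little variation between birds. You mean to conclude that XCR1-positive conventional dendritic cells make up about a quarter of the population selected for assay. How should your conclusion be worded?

Estimating composition from a stained aliquot is valid when the aliquot represents the suspension, the denominator matches the population collected, and the markers identify the named cells. Each condition can be examined from the design given.

The denominator is all eGFP-positive live singlets, defined by the same gate on the same sorter used for the assay. A CSF1R reporter is often treated as a macrophage label, but its expression can extend to other myeloid cells, including chicken dendritic cells, so a substantial dendritic fraction is no contradiction. Any dim cells excluded by the boundary are excluded from both the count and the assay. Likewise, dissociation may release some cell types more readily than others, which would matter for a claim about the intact spleen, but the claim concerns the selected population after dissociation.

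The numerator rests on high FLT3 together with XCL1 binding, an appropriate combination for chicken XCR1-positive conventional dendritic cells. Requiring both makes substantial miscounting of macrophages or progenitors unlikely. Compensation and fluorescence-minus-one controls address spillover from eGFP, while live and singlet gating limit sticky dead cells and conjugates. XCL1 could trigger signalling or receptor internalisation, but only the separate aliquot encounters it, leaving the assayed cells unaffected.

Six birds with little variation adequately support an approximate mean for healthy animals of this age. Cell frequency would not establish the share of glucose consumed, but the proposed conclusion makes no such inference. It describes the input, which is what was measured.

The conclusion can stand with high confidence: “XCR1-positive conventional dendritic cells, identified as FLT3-high XCR1-positive events, made up about a quarter of the eGFP-positive live singlet splenocytes selected for the metabolic assay (mean 25%, six healthy three-week-old birds).”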